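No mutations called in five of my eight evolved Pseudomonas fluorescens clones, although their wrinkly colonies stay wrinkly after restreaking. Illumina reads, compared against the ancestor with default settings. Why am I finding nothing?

Stable wrinkliness is almost certainly genetic, so your pipeline is probably missing the mutations.

- Most likely they are deletions, insertions or rearrangements, which default SNP callers often miss. Run breseq on the clones and ancestor against an annotated reference, and read the unassigned junction and missing coverage evidence.
- Real variants may have been filtered for low depth or mixed alleles. Check the unfiltered calls, and repurify and resequence anything mixed or below about 30×.
- A draft ancestor assembly may have gaps at the relevant genes, so use a closed reference if possible.

The quickest check is to inspect wsp (especially wspF), aws (especially awsX) and mwsR in IGV for coverage gaps and clipped reads. If both that and breseq find nothing, use long reads.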